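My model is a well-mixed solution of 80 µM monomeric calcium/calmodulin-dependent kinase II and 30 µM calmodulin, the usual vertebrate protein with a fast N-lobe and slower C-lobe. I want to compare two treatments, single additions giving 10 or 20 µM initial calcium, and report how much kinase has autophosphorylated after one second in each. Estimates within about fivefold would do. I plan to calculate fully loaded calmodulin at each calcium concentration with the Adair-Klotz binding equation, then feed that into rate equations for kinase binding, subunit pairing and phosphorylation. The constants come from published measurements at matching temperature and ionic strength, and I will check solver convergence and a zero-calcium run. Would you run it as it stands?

The Adair-Klotz equation takes free calcium at equilibrium as its input. Using 10 or 20 µM is valid if binding barely depletes the calcium or something replenishes it. Here calcium is added once, and 30 µM calmodulin supplies 120 µM of sites, so depletion needs estimating.

Take illustrative half-saturation values of 3 µM for the C-lobe and 12 µM for the N-lobe, each binding cooperatively. The planned calculation gives about 11 and 22 µM fully loaded calmodulin. Those amounts contain 44 and 88 µM calcium, more than four times what was added. Even perfect packing allows only 2.5 and 5 µM.

That discrepancy might seem to fit a fivefold tolerance, but the packing is far from perfect. With calcium conserved, free calcium settles near 1 to 2 µM, and most bound ions occupy the C-lobe alone. Before kinase binding, fully loaded calmodulin is then roughly 0.05 and 0.2 µM, about a hundredth of the planned input or less.

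Solving for free calcium first would repair only part of this. Kinase at 80 µM can bind partly loaded calmodulin and raise its calcium affinity, and these complexes may contribute much of the phosphorylation despite their lower activity. The fast N-lobe also captures calcium first and then loses it to the slower C-lobe, while kinase binding is under way. An equilibrium input of fully loaded calmodulin misses both effects, and there is no reason for them to cancel the overestimate. Because phosphorylation requires two subunits to pair, errors in active kinase can be amplified, and they need not cancel between treatments either.

The proposed checks would pass regardless, since a solver can converge on the wrong equations and zero calcium gives zero activity in either model.

The model should therefore not be run as it stands. Replace the Adair-Klotz step with rate equations for calcium binding to each lobe, on both free and kinase-bound calmodulin, conserving total calcium and allowing partly loaded complexes to pair and phosphorylate at their own rates.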